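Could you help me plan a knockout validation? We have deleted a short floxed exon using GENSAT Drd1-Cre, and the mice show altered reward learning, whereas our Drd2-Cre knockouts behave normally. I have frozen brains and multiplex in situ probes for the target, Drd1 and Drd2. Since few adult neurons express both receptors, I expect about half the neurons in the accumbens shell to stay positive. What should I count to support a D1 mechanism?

Measure the D2 neurons of your Drd1-Cre knockouts against D2 neurons from Cre-negative littermates. This driver can deplete the transcript in most shell D2 cells, so be prepared for only about a quarter of neurons to stay positive. Recombination is permanent, which means low adult co-expression offers no guarantee. Evidence is limited, however, and either early Cre activity or indirect downregulation could explain such loss.

Stain both genotypes together with germline-null tissue, if you can get it. A probe for a short exon may overlap retained sequence, and permissive scoring can call about a fifth of null cells positive. Ask for the probe coordinates, and look for truncated transcripts by RT-PCR across the deletion.

Fix thresholds using the littermates and nulls, then count blind. Convert each population's positive fraction to retention with (conditional − null) / (Cre-negative − null). Selectivity means almost none in D1 and almost full retention in D2.

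Should both drop, your normal Drd2-Cre mice argue only that D2 loss is insufficient. Combined loss could still be required. Test that with a deletion restricted to adult D1 cells, validated the same way.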